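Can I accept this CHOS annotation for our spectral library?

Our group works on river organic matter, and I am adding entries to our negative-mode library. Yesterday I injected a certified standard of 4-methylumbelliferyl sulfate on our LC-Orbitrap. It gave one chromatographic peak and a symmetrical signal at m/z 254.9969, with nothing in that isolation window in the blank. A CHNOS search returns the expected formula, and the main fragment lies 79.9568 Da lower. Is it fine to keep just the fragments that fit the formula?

Yes, that is the right way to prepare this entry.

You would have reason to hesitate over a CHOS peak in one of your river extracts. There the formula is inferred from mass, and unknown ions carrying P, Cl or F may lie too close to be separated. Losses that conflict with the formula can be the only sign of them, so you would search for those before deleting anything.

What you injected was a certified compound, which eluted as one peak against an empty background. Its composition is known independently of your formula search, and there is no complex mixture to contribute hidden precursors. Screening thousands of losses with other elements would mainly offer opportunities for coincidence.

Average the scans across the elution peak, check the calibration, and retain subformula fragments within your usual tolerance. Label the 79.9568 Da difference as SO₃ loss, which is expected from an aryl sulfate. Then save the entry with its retention time, polarity, isolation width and collision energy.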